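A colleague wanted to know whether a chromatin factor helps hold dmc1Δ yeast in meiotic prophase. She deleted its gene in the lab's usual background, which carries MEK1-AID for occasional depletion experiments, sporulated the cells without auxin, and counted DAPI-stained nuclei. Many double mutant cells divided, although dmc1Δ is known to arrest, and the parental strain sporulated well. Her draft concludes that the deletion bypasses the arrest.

Such counts can arise when a degron alone depletes its protein, sometimes about tenfold, even without TIR1. Cells that repair their breaks might manage on little Mek1, while dmc1Δ cells escape arrest. A tag common to all strains can thus affect them unequally.

Since many tags do no harm, she should test this one. She needs anti-Mek1 blots of tagged and untagged cells at matching stages, plus division counts for single and double mutants in both backgrounds. The deletion's contribution is the double mutant's dividing fraction minus that of dmc1Δ with the same MEK1 allele.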